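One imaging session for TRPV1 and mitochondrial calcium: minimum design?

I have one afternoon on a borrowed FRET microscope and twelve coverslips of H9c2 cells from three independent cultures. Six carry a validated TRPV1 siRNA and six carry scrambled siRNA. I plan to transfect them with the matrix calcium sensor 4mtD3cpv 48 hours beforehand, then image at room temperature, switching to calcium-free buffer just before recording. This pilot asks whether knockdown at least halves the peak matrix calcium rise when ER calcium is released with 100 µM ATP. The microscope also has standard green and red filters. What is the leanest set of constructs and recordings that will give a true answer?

If this pilot misled me despite tidy traces, I would first suspect my assumption that the FRET ratio tracks calcium proportionally. D3cpv has a dissociation constant around 0.6 µM, and matrix calcium can reach several micromolar. A fall from 4 to 2 µM would only shift occupancy from roughly 87 to 77 percent, making a true halving look trivial. ATP in calcium-free buffer will probably give H9c2 cells smaller peaks than that, but even moderate curvature matters when my question has a numerical threshold. Measuring each cell's minimum and maximum ratios handles this without another construct, and fifteen minutes per coverslip fits the afternoon.

Could matrix pH be moving the ratio instead? The Venus acceptor is fairly insensitive in the alkaline matrix, so a modest shift is unlikely to fake a twofold difference. I don't need a pH probe. Mistargeted sensor would report cytosolic calcium, but I will see that when choosing cells.

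I could use the red channel for a cytosolic or ER indicator, since knockdown might reduce release rather than uptake. But that would explain a smaller peak, and I am only asking whether there is one. A transfection marker also adds little, because validated siRNA generally reaches more cells than a plasmid does.

Room temperature affects both groups, as does store loss during the brief calcium-free interval. My real limit is three cultures, which can reveal a large, consistent effect but cannot separate 45 from 55 percent.

I will use 4mtD3cpv alone, alternating two scrambled and two knockdown coverslips per culture. Each gets a baseline and one ATP response after a fixed calcium-free interval, then ionomycin with EGTA followed by saturating calcium, covering the risk of sensor compression. I will compare calibrated peak rises within each culture. I am fairly confident this will settle any effect not close to the halving threshold.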